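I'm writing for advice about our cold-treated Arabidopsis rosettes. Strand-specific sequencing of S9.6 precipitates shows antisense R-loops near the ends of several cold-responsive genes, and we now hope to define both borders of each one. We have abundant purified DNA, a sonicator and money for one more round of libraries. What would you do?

Spend that round on DNA treated with mung bean nuclease (TaKaRa, 5 U in 100 µl, 37 °C, overnight). Your hybrids should emerge mostly whole, freed at their junctions and rid of the displaced strand. Then clean up, sonicate, precipitate and sequence, reading borders from spikes in read starts. Resist reaching for S1 as a more aggressive cutter, because it distorts both border positions and the strand-specific pattern you depend on. A restriction digest would mainly outline restriction fragments. Support for single-base calls is limited, so include an artificial hybrid with a defined junction.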